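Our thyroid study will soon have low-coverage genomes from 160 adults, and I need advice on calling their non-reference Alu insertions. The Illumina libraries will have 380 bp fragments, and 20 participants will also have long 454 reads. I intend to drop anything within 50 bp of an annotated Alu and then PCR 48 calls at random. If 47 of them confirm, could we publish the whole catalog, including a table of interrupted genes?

That result would support the bulk of the catalog, but it would not vouch for the gene table. In human data, candidates near 7SL RNA annotations are often false, and they are few enough for 48 random picks to miss them. This rests on PCR of gene-interrupting candidates, with no matched comparison. Your 50 bp pad is also too narrow for read pairs, which mimic insertion support beside reference Alus, as judged from looking at alignments rather than from error counts.

Here is what I would do.

1. Take two tracks from RepeatMasker, one for Alu and one for 7SL. Although Alu derives from 7SL and resembles it, 7SL is classed as srpRNA and will be missing from your Alu track.
2. For read pairs, mask 380 bp, your fragment length, on both sides of every reference Alu.
3. Pool the participants, and keep read-pair calls with at least two supporting fragments at the 5′ breakpoint and two at the 3′ breakpoint.
4. For the long split reads, omit that mask and require one fragment across either breakpoint. These reads cross the junction itself, whereas pairs depend on the fragment length distribution.
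5. Merge calls within 100 bp, taking split-read coordinates where you have them.
6. Remove every candidate within 200 bp of a 7SL annotation, whichever evidence supports it. This is the step your plan most needs, and it takes only a small fraction of the list.
7. Draw the 48 random calls from what remains, and PCR the gene-interrupting candidates as a separate set.

Expect an overall false discovery rate under about 3%. The widths are workable starting values, though how many true insertions they cost is unknown. Publish the catalog that comes out of step 6, and build the gene table from the candidates that pass their own PCR.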